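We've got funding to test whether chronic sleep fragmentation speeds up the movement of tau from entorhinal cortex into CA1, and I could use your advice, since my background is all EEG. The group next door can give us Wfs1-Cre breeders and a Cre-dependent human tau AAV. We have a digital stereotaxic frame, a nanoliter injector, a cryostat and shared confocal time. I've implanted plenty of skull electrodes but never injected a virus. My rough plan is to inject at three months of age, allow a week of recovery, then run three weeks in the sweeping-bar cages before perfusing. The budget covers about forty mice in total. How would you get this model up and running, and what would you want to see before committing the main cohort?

I'd spend about twelve mice on pilots and keep 28 for the comparison. The main risks are misplaced injections and expression outside the entorhinal Wfs1 cells, which could pass for spread. Start breeding now, and ask your neighbors for their coordinates, titer and a supervised surgery or two.

Practice with dye in surplus cadavers first, because MEC is easy to miss. Start at AP −4.85, ML 3.45 and DV −3.3 mm, checking whether their depths are from skull or dura. Depth matters even with this Cre line: at −3.7, tau tends to go to dentate, with less in CA1. Level carefully and watch for the transverse sinus. Use a glass pipette at 50 to 100 nl/min, and wait ten minutes before withdrawing.

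Then inject three Cre-positive mice with 400 nl, three with 700 nl (at about 3 × 10^11 GC/ml), and two Cre-negatives with the higher dose. Perfuse at four weeks, cut 40 µm sagittal sections, and stain for human tau, Wfs1 and reelin. I'd want tau concentrated in Wfs1 islands, blank Cre-negatives, and a modest, consistent number of CA1 cell bodies, leaving room for an increase. Confirm by in situ hybridization that nearly all those cells lack transgene RNA. If dentate labeling is heavy, check for ventral placement before lowering the dose. If CA1 is empty despite good targeting, try eight weeks.

Use the other four for EEG, to show that fragmentation persists into week three. A sweep every two minutes during the light phase is a common setting. Look for shorter bouts with roughly preserved total sleep. Run these first and they can also calibrate depth at your age: inject Flex-GFP at implantation, two at each depth, and choose the one that labels axons in CA1 stratum lacunosum and spares dentate.

For the main cohort, randomize fourteen per group, balanced by sex, litter and surgery day, with one virus lot and controls in identical cages with stationary bars. Twelve usable mice each gives about 80% power for a difference of 1.2 standard deviations, so check that against your pilot variability. Set placement exclusions beforehand, including a ventral limit, judge placement and count blind, and normalize CA1 counts to entorhinal expression. Report that expression separately too, since disrupted sleep could raise tau at the source.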